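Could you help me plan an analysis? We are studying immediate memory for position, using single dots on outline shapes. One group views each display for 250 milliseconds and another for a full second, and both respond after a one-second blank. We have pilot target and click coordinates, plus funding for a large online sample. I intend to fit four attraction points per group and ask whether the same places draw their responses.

Compare complete density maps. Brief viewing tends to simplify the pattern, so your groups may differ in how many regions attract them. Fitting four points to each, whether at quadrant centers or corners, would conceal that and could undercount both.

1. For each shape and exposure, create about 500 serial reproduction chains with uniformly random starts.
2. Keep your delay, and offset the shape randomly at response. Forward each click to someone new to that chain, always at the same exposure. This amplifies biases too faint to map from your pilot.
3. Stop after roughly 20 handovers, provided the distribution is stable.
4. Apply the same Gaussian smoothing to both groups, about 0.025 of image size. Then vary it, because wide kernels merge peaks and narrow ones create spurious peaks.
5. Compare location, strength and elongation, looking for graded structure around edges and vertices. Count only peaks that withstand both the smoothing changes and a split of the chains.
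6. Verify attraction by testing whether adjacent errors point together above chance.

Label each count with its exposure and kernel width.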